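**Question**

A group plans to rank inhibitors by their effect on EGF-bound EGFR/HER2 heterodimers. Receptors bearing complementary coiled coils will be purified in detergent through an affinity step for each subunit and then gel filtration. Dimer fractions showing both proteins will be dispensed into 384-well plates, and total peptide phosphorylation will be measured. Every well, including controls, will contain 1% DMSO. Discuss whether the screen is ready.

**Model answer**

Solvent effects are the familiar concern, but DMSO is matched throughout. The weaker point is that the target is collected by size from components that can combine in more than one way. Whenever distinct species migrate alike, observers count too few and overrate the purity of the one they expect. Thus a circular bacterial plasmid, once cut open, can run on top of a linear one, and two are recorded as one.

Here EGF promotes strong EGFR homodimers, which can coelute with the weaker heterodimer while both proteins still appear on a gel. Compounds that block homodimers could be credited with heterodimer inhibition, and truly selective compounds could be discarded for leaving much of the signal intact.

The screen therefore needs a composition measurement first. Tethering and all three columns can leave a mixture near 1:1, although the evidence is confined to kinase-deleted receptors and the homodimers' persistence is unexplained. The group should determine the molar EGFR:HER2 ratio by calibrated fluorescence or quantitative mass spectrometry. Given only these dimers, a ratio of 1 indicates pure heterodimer and 3 an equal mixture. They should also screen EGFR homodimers alone, and retest hits with EGFR's dimerization arm (precursor residues 266–281) replaced by a flexible linker. This disrupts homodimers while preserving HER2 binding and cellular phosphorylation, but the purified variant needs its own composition check.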